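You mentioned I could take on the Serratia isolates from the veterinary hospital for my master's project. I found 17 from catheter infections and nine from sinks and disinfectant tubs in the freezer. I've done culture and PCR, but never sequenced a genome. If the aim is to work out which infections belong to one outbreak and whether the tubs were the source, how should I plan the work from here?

I'd sequence all 26 and compare them by SNPs, alongside a timeline of the cases. Start gathering dates, wards, catheter records and how the tubs were refilled now, as that often takes longest.

- Streak each stock for purity, confirm the species by MALDI-TOF and refreeze the colony you sequence. For tub stocks that were never purified, take three to five colonies.
- Extract with a column kit and quantify by Qubit. Outsource Illumina 2 x 150 bp sequencing at about 50 to 100-fold coverage, including one isolate twice as a control.
- While waiting, practise on public reads in Galaxy, using fastp for trimming, Shovill for assembly and QUAST for checking. Expect genomes of roughly 5 to 5.5 Mb.
- Group isolates by MLST, then run Snippy within each group against one of its own assemblies, since a distant reference hides differences. Use snp-dists for distances and IQ-TREE for trees.

Isolates within roughly 10 to 15 SNPs are good outbreak candidates, while hundreds indicate separate strains. Judge anything between against the timeline, with unrelated public genomes for context.

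A matching tub isolate supports the tubs as the source, especially if it predates the cases and that tub supplied catheter preparation. Contamination can run the other way, though, so check whether cases stopped when practice changed. If the tubs are still used, tell infection control and resample with a disinfectant neutraliser.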